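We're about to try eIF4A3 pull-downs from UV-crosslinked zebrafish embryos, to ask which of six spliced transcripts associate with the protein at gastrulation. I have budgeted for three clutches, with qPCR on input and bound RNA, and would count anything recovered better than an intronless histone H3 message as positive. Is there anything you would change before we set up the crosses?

Give every clutch a matched control-antibody IP, and compare H3's percent input between the two pull-downs. In human cells, the intronless class crosslinks to eIF4A3 above control, and an enriched baseline makes weak targets look negative. I suspect fish do likewise, but labs have had mixed results, and your H3 could well be clean. Should it come up high, my first shot would be dividing each transcript's eIF4A3 recovery by its own control recovery. Use H3 as your cutoff only if both antibodies bring it down equally.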